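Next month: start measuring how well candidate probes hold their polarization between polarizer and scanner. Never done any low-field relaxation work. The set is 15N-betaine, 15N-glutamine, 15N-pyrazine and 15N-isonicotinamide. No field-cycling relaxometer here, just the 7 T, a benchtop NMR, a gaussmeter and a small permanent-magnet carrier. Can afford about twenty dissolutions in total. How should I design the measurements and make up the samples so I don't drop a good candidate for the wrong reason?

Measure what survives a timed wait at a known field, and give each candidate a second formulation before rejecting it. Pyrazine and especially ring-labelled isonicotinamide risk false failure, because proton exchange or trace metals can relax ring nitrogens rapidly at low field, even far above their pKa.

First measure thermal T1 values at 7 T and map your route with the gaussmeter. Use betaine as the long-lived reference. Check glutamine's label position, and expect its attached protons to shorten T1 and D2O to help.

Keep concentration, radical and temperature consistent, with perhaps 10 to 20 mM probe and 0.1 mM EDTA. Check that each stock freezes to a glass, cap pyrazine because it is volatile, make glutamine fresh, and record every final pH.

Split each dissolution into three. Read one aliquot immediately at 7 T with a 10 degree pulse, and the others after roughly 15 and 40 extra seconds at the test field, shortening the waits for glutamine and neutral ring compounds. Their ratios give T1 independently of starting polarization. The benchtop helps only if it tunes to 15N.

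Spend two dissolutions rehearsing with betaine, eight comparing ambient field and carrier at pH 7.4, five on rescue conditions and five on repeats. For rescue, try glutamine in D2O, and the ring compounds in ordinary water at pH 12 to 13, read without neutralizing. D2O or the carrier alone may not save a ring nitrogen. The benefit of base varies between labs and compounds, so check each ring near pH 10 too. Keep base out of the stocks, since it hydrolyses amides. Treat a missing first signal as unresolved, since poor polarization looks identical.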